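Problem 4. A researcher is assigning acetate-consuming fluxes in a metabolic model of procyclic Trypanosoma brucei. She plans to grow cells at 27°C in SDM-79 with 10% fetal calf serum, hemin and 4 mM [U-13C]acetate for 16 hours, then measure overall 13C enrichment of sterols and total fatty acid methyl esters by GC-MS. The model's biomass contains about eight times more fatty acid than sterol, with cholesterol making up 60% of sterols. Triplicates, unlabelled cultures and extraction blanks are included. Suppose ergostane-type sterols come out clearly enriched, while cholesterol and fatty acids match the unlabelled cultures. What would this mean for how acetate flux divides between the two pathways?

Begin with what is measured. Enrichment is the labelled fraction of a pool, whereas flux is an amount incorporated per unit time. Converting one into the other requires the pool's size, including any material the cells acquired ready-made.

Cholesterol illustrates this. Trypanosomes take it from serum and synthesise ergostane-type sterols themselves, so unlabelled cholesterol is expected. The enriched ergostanes show that acetate entered the cells and reached a biosynthetic precursor pool, which rules out failed delivery. Sixteen hours allows roughly one or two doublings, so old lipid remains, but there was evidently time for measurable synthesis. Unlabelled carbon from glucose, threonine and leucine also dilutes the tracer. That complicates estimates of total synthesis, although it does not prevent counting the carbon supplied by added acetate.

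The consideration that survives is unequal dilution in the products. Serum supplies fatty acids too, but imported palmitate and newly made palmitate yield the same methyl ester. Chromatography separates imported sterol from homemade sterol while leaving the fatty acids mixed. Ergostanes make up at most 40% of sterols, so the fatty acid pool is at least 8 divided by 0.4, or twenty times, larger. Treating carbon content as roughly comparable, equal acetate incorporation into both would give fatty acids about one twentieth of the ergostane enrichment. For illustration, a 4% excess in ergostanes would correspond to 0.2% in fatty acids, on top of a natural abundance near 1.1%. Depending on precision, that could look unlabelled, and neither triplicates nor blanks remove the dilution.

The result therefore demonstrates acetate incorporation into sterols but does not establish that sterols receive most of the flux. Fatty acids could be receiving as much or more, and that conclusion is secure until a detection limit excludes it. She should keep the fatty acid flux open in the model, with an upper bound calculated from the smallest detectable enrichment multiplied by pool size, and leave the split unresolved within that bound.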